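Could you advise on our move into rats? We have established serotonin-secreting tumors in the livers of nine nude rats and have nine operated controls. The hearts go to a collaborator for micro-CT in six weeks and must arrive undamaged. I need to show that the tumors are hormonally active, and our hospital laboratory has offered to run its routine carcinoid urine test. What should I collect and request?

Ask for serotonin itself and creatinine as well as the routine test, which measures 5-HIAA. Mice with such tumors can have nearly normal 5-HIAA despite remodeling of their right heart valves, whereas urinary serotonin can distinguish them from controls. Rats may behave differently, and even the mouse findings are mixed across labs, so try both analytes on a few tumor and control animals now.

House each rat alone in a metabolic cage for 24 hours and freeze the urine without delay. After thawing, spin it for ten minutes at 2,000 × g and 4°C, then bring it to pH 2–3. Have unconjugated serotonin measured by electrochemical HPLC or LC-MS/MS, making sure the assay can quantify it in control urine. Work with ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

Choose your primary marker from that pilot, then repeat the collection on the last day and graph the values against your collaborator's tricuspid and pulmonary volumes. Above all, don't call the tumors inactive just because the hospital's usual test comes back unremarkable.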